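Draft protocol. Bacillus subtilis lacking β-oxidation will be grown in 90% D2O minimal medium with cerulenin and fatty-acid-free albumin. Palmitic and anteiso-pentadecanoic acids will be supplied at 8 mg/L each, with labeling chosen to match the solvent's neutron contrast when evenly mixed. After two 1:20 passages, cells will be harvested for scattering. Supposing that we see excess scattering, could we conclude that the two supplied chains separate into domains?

Comments. Breakdown of the labeled feed is the obvious objection, but this strain has no β-oxidation. My concern is that composition is being inferred from the amount of growth. That inference tracks what cells inherit and omits whatever they go on making, so it tends to overstate purity.

Here, native chains beyond the predicted 0.25% could shift the proportions in which the two supplied chains are incorporated, and so spoil the contrast match. You could then mistake a mismatched membrane for one with domains, so the conclusion would not follow.

Although two passages look ample, clearance and adaptation in this system can take five to eight. Continued synthesis during adaptation may be responsible, but this hasn't been tested. Please revise as follows.

1. Titrate cerulenin, starting near 50 µg/mL, and add it fresh at each inoculation.
2. Include a culture with inhibitor but no fatty acids at each passage. Growth means the block has failed.
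3. Run methyl esters on GC/MS at every passage, continuing until native species are undetectable.
4. Analyze the harvest, and calculate contrast from each chain's measured abundance.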